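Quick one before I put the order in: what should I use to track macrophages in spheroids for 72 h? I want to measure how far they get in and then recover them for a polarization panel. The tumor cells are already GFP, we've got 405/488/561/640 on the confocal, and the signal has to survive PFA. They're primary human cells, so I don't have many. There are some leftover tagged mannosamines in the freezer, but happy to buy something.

Order CellTrace Far Red. It uses your 640 line, separates well from GFP, lasts 72 hours and survives PFA. Skip the mannosamines, since the extra labeling steps cost cells.

1. Stain at 1 µM in protein-free PBS for 20 minutes at 37°C, quench with complete medium for five minutes, and spin once.
2. Check viability and polarization against a small unlabeled aliquot.
3. Clear or cryosection fixed spheroids to measure depth beyond roughly 50 to 100 µm, where signal loss can mimic poor infiltration.
4. Pool and dissociate parallel, unfixed spheroids for flow. Include CD45, and leave APC and Alexa Fluor 647 out of the panel.

If your panel needs APC, choose CellTracker Red CMTPX on the 561 line, allowing for spillover into the PE channels.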